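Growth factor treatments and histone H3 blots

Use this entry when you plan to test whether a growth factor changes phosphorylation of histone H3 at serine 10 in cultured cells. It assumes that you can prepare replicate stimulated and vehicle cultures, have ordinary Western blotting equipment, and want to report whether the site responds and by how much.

1. Probe the same lysates for both conventional H3S10ph and H3K9me2S10ph, for example with Millipore 05-1354 for the latter. In starved IMR90 fibroblasts, the rise detectable after 30 minutes of EGF lies on lysine-9-dimethylated tails, which at least one conventional antibody fails to bind. The dual-mark antibody, in turn, misses S10ph alone.

2. Validate both beforehand on nitrocellulose carrying 0.5 and 1 µg of unmodified, K9me2, S10ph and K9me2S10ph peptides. Routine positive and phosphatase controls cannot expose this blind spot.

3. Compare replicate vehicle and stimulated samples from your own cells, because labs do not all see the same response. For IMR90, use about 24 hours of starvation and then 750 pM EGF for 30 minutes.

4. Confirm that cell cycle profiles match, since mitotic signal can outweigh the response.

5. Normalize each mark to a loading control and its own vehicle mean, because raw signals from different antibodies cannot be compared.

6. Read the blots together. When only the dual mark rises, the conventional probe has missed the response, so report an increase in H3K9me2S10ph.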